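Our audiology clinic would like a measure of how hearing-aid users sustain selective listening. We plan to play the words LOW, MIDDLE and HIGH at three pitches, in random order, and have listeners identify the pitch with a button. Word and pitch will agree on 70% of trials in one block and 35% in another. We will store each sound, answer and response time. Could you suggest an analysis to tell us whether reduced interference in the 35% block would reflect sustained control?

Repeated word-pitch pairings could mimic control. In first blocks of three-colour keypress Stroop tasks, adjusting for whether a word required the same response last time erases the block effect; previous-trial congruency explains only about half. Results depend on the lab, and listening needs its own test.

Before exclusions, find each word's last playing within listener and block, however far back. Code +0.5 if the correct button was the same and −0.5 otherwise, skipping first playings. Run multilevel congruency-by-block models on identical trials with and without this code. Adopt the measure as a candidate only if a difference persists.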